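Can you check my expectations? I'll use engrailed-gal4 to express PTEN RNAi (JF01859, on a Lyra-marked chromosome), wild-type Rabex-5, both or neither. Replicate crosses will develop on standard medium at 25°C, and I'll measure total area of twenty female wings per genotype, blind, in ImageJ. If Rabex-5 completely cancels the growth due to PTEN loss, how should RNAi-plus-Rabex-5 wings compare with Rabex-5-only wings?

I start from what ImageJ measures, which is all the tissue inside the wing outline. If Rabex-5 cancels the extra growth and nothing else differs, the two genotypes should have equal areas. But an outline also shrinks when tissue is missing from its edge.

That makes me look at Lyra. It is a dominant allele of senseless that removes tissue along the anterior and posterior margins, producing narrow wings independently of Gal4. Because it travels with the RNAi chromosome, the RNAi-plus-Rabex-5 flies carry it and the Rabex-5-only flies do not. Is that enough to matter? My rough estimate is a loss of 10 to 20 percent of the area. Meanwhile, engrailed drives expression in only about half the wing, so an illustrative 30 percent posterior overgrowth adds just 15 percent overall. The marker's effect could be as large as the one being tested.

Now I imagine that Rabex-5 fails to cancel the growth. The remaining overgrowth could offset the missing margins, giving equal areas that look like complete suppression. Comparing RNAi alone with RNAi plus Rabex-5 does match Lyra, but Rabex-5 can shrink wings on its own, so that comparison cannot establish complete cancellation either.

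With complete cancellation, I therefore expect RNAi-plus-Rabex-5 wings to be smaller and narrower than Rabex-5-only wings, with clipped margins. I would use a JF01859 stock without Lyra, or put Lyra without the hairpin into the driver-only and Rabex-5-only controls. Only then would I expect equal areas. Measuring the posterior compartment alone would not solve this, because Lyra trims that margin too.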